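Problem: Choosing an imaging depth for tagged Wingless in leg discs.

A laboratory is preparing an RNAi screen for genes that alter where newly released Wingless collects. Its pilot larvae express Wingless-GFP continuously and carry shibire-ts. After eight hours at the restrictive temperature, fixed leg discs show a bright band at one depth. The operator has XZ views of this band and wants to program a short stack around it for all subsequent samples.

Likely difficulty: The band may contain protein made long before the block. In wing discs, constitutively expressed Hedgehog accumulates on basal membranes when endocytosis stops, whereas Hedgehog induced with the block forms apically biased puncta without that buildup. A window chosen from continuous expression can therefore miss much of the new protein.

Remedy: Repeat the pilot with expression and the block starting together. Introduce Gal80ts to control Gal4-driven Wingless-GFP, and give producing cells wild-type Dynamin and a fluorescent marker. Rear at 18°C, move to 32°C for eight hours, and fix quickly. Process uninduced, unblocked and continuously expressing discs alongside.

Image the entire epithelium and lumen at about 0.5 µm intervals. Set thresholds so that uninduced discs yield few false particles. Compare XZ projections between the two expression histories, and base the screening window on the freshly induced discs.

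Verification: Examine discs before the shift to exclude leaky expression. Do not assume that Wingless shares Hedgehog's apical bias, which is itself only qualitative. Each morphogen needs its own comparison before the stack is shortened.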